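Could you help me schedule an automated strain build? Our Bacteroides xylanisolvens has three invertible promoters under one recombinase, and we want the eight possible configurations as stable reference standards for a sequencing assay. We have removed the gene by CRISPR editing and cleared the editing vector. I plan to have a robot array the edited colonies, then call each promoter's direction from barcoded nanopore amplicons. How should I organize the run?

Add one round of strain work before booking the robot. CRISPR removal stops the switches where they stood, just as any deletion does. If the starting culture favored one configuration, you will fill your plates with it, and deeper sequencing cannot supply the others.

Take a single sequence-confirmed edited clone and introduce a replicating shuttle plasmid that expresses the recombinase. Supplied this way, the enzyme can overcome the usual orientation preference, so one clone can found the whole set.

While the culture is under selection, sequence bulk amplicons alongside the edited parent and wild type. You want a healthy share of reads in each direction at all three sites. The precedent is a single recombinase, so treat this as a real test, and grow longer or retune expression if it fails.

Next, split the culture, passage without antibiotic, and have the robot identify drug-sensitive colonies. Barcode only those. Use a pilot plate to estimate the rarest configuration's frequency, p, then pick ln(0.05)/ln(1 − p) colonies for a 95% chance of finding it. Before using any as standards, verify loss of the plasmid and gene, and resequence after passage.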